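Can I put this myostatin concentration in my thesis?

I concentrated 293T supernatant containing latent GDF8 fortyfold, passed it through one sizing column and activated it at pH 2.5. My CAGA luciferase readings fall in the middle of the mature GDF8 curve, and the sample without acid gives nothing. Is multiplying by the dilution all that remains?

You first need to establish how much of that signal is GDF8. Acid can unmask other activity from the medium, which neither your untreated well nor your curve would expose.

Run non-saturating dilutions with and without the selective antagonist GASP1 at 100 nM, confirming that it silences comparable standard. Convert both readings to concentrations, subtract blocked from unblocked, then multiply by the dilution. Report this as GASP1-sensitive GDF8 equivalents.

The leftover signal should resemble identically purified, acid-treated empty-vector medium. Also confirm GASP1-sensitive activation without acid, using reporter cells expressing the protease TLL2.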